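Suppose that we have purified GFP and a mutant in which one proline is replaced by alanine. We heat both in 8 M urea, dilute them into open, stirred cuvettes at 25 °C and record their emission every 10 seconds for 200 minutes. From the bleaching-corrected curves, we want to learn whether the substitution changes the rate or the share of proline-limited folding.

The usual analysis treats every phase as folding because the chromophore survives denaturation, but this assumes that every molecule had a finished chromophore to begin with.

Consider three populations instead. Mature molecules with correct proline isomers contribute A1[1 − exp(−k1·t)]. Those with incorrect isomers contribute A2[1 − exp(−k2·t)]. Immature molecules must fold and then oxidize. When oxidation is much the slower step, they contribute approximately A3[1 − exp(−k3·t)], with k3 equal to the oxidation rate. The detector sees the sum.

For GFP, the third term typically holds 10–20% of recovery at about 0.02 min⁻¹. Since k2 is near 0.15 min⁻¹, confusing them produces a roughly eightfold error.

Denaturing with 5 mM dithionite makes the mature molecules need oxidation too. After dilution into aerated buffer, they recover as one exponential with rate kmat. We therefore measure kmat for each protein and compare it with the freely fitted k3. If they agree, A3 leaves the denominator, and the proline-limited share is A2/(A1 + A2), with rate k2.

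The third population is deduced rather than observed, but the model makes a testable prediction that its phase will vanish without oxygen.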